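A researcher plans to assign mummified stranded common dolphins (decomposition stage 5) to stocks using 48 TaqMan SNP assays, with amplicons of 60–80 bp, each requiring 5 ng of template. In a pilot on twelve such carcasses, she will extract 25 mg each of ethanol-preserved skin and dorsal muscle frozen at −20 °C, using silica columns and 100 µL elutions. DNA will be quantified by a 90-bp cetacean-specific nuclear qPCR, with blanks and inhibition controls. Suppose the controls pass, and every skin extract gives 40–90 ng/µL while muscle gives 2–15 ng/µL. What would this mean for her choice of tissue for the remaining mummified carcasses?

Start with what the panel consumes. Forty-eight assays at 5 ng each require 240 ng per animal. A 100 µL skin eluate at 40–90 ng/µL holds 4,000–9,000 ng, so even the poorest covers the panel more than sixteen times. Muscle at 2–15 ng/µL provides 200–1,500 ng, which ranges from slightly too little for one pass to enough for about six.

Next consider whether the skin figure represents usable dolphin DNA. Skin on a mummified carcass is a weathered, sunlit hide colonized by bacteria and fungi, whose DNA would inflate an absorbance or dye measurement. Here, however, the measurement is a cetacean-specific nuclear qPCR, so microbial and mitochondrial DNA do not contribute. Fragmentation and ultraviolet damage are likewise already accounted for, because only molecules that amplify across 90 bp are counted, and the SNP targets are shorter still. Melanin, salt and decay products might interfere with amplification, but the inhibition controls passed, and the clean blanks argue against laboratory contamination.

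The tissues were also stored differently, so the pilot cannot separate the effect of tissue from that of ethanol versus freezing. That would matter for a general claim about DNA decay, but her choice is between these two kinds of sample as she actually holds them. The direction is plausible as well, since skin dries early, slowing nucleases and microbes, while the muscle beneath stays moist and putrefies for longer.

Finally, twelve carcasses cannot represent every history of exposure. Yet all twelve agree, the ranges do not overlap, and the remaining animals are at the same decomposition stage. A later skin sample could yield a tenth as much as the worst in the pilot and still supply the whole panel.

She should use ethanol-preserved skin for the remaining mummified carcasses, extracted exactly as in the pilot. The result supports that choice with high confidence, and the margin is wide enough that parallel muscle extractions or a further tissue comparison would add nothing useful.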